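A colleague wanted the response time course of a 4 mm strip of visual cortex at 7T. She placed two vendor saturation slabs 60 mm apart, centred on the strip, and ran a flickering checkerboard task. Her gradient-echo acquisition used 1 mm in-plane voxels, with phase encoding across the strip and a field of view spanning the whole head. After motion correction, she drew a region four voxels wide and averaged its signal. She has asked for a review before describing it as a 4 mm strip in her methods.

Her description is reasonable, and the analysis can go ahead.

The width of a strip between saturation slabs becomes doubtful when the slabs alone determine where the signal comes from. That happens in gradient-echo line-scanning, where phase encoding is off and everything surviving across the line is summed. Thick vendor slabs have gradual edges, so the sampled line may be several times wider than the console gap. Such an experiment needs a calibration that starts from a positive gap and moves toward overlap only as far as centre signal allows.

She kept phase encoding on, however, and her field of view covered the head. Signal surviving near a slab edge is therefore assigned to its own voxels, and it neither collapses nor folds into her region. The width comes from the four voxels she selected, subject to ordinary image blurring. Bringing the slabs together would only risk suppressing the signal she wants.

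She should keep the time course and report the voxel size, region width and slab positions as usual.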